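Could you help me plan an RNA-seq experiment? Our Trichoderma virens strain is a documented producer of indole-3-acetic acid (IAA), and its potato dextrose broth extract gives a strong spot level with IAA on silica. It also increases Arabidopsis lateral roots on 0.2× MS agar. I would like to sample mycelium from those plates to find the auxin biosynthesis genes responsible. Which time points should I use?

First establish that it makes IAA in MS. Known producers can branch roots there yet yield no detectable IAA, even with ample tryptophan.

Grow yours in liquid 0.2× MS and potato dextrose broth, each with and without 10 mM tryptophan. Chromatograph ethyl acetate extracts of the acidified filtrates. Because other metabolites co-migrate, require IAA's position and colour after van Urk-Salkowski staining, strengthening with tryptophan, and extract activity in DR5::GUS seedlings.

If only the rich broth passes, broaden your sequencing question beyond auxin, although trace or root-induced production remains possible.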